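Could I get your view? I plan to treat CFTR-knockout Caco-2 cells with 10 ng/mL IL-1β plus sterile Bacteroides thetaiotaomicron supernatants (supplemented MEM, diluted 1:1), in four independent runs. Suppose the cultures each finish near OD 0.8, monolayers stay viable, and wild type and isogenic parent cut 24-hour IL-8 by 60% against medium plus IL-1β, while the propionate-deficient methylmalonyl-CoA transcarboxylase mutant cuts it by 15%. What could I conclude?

The informative comparison is between the mutant and its isogenic parent, where suppression falls from 60% to 15%. A mutant that grew poorly could give weaker supernatant simply because fewer bacteria made it. That would probably require a severalfold deficit, however, and all cultures finish near OD 0.8, so density does not explain the gap.

The materials and handling could also lower IL-8 on their own. Supplemented MEM loses nutrients and gains acid during bacterial growth, and its supplements may affect epithelial signalling. A sterilising filter can adsorb proteins while passing vesicles and proteases that might act on IL-1β or IL-8, and plastic can adsorb cytokines. Yet the strains share the medium, sterilisation and plates, propionate passes readily through filters, and dilution with fresh medium restores some nutrients and buffering. The monolayers also remain viable. These effects could contribute to the residual 15%, but are unlikely to create a 45-point difference between strains. A pH reading of the final mixtures would confirm that they are comparable.

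The mutation itself does more than remove propionate, since blocking this pathway can divert carbon into succinate and other acids. Extra succinate could conceivably raise IL-8 and mask another suppressor. It would have to do so strongly, on top of an already strong IL-1β stimulus, which is less likely than the loss of a metabolite with known anti-inflammatory activity.

The supported conclusion is that B. thetaiotaomicron releases soluble material that suppresses IL-1β-induced IL-8 in these cells, and that roughly three quarters of the observed suppression depends on an intact propionate pathway. Propionate is the likeliest mediator. Measuring it in the supernatants and restoring the parental concentration to mutant supernatant should bring suppression back towards 60%, while complementation would confirm the gene's role. Whether the effect is specific to CFTR loss would require CFTR-intact cells.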